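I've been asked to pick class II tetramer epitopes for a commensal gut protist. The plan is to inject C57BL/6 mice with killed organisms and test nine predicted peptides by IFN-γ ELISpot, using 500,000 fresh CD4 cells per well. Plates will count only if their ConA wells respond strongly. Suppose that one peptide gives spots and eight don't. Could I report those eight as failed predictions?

The usual worry about empty wells is dead cells or failed development, but the ConA requirement covers that.

What bothers me is that the stimulus is so broad and each measurement so narrow. An immune system shown thousands of proteins probably devotes only a few cells to most individual targets, so an assay with a detection floor reports just the largest responses. My one positive might simply be dominant, while some of the eight have a handful of responders per well. Calling them failures could throw away our best tetramer. That kind of miss can happen with a colonizing bacterium, though for a protist I can only suspect it.

I can find out by turning the screen around, expanding cells with peptide and then letting them report whether the whole organism yields that epitope. Each candidate gets its own group, injected subcutaneously with 100 µg plus 25 µg LPS in incomplete Freund's adjuvant. On day 12, I'll set up peptide wells at 25 µg/mL beside wells of killed protists, titrated because a bacterial dose may not transfer. Any of the eight that beats adjuvant-only mice in both, after background subtraction, goes back on the list.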